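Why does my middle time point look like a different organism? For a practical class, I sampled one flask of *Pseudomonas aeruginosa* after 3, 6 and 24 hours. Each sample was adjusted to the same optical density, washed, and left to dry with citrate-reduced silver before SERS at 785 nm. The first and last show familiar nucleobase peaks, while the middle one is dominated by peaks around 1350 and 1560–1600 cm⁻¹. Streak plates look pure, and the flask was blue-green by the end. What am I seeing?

You are probably seeing pyocyanin. It is natural to rule it out because you washed the cells and the most colourful sample lacks those peaks. However, drying kills most of the cells and apparently lets their contents reach the silver. The spectrum then reflects what they held when harvested, whereas broth colour reflects what has accumulated outside. Pigment can dominate at six hours while contributing little before or after.

To test this, dry pyocyanin and nucleobase standards with the same colloid and compare their full patterns with each time point. A single matching peak is not enough.

Next, measure colloid alone, sterile medium and your filtered last wash. Mix another portion of cells with colloid, spin it down without drying, and measure the supernatant. If the peaks appear only with dried cells, that supports release during drying over carry-over.

Repeat in triplicate on three days, keeping the densities matched. The intracellular origin is an inference from limited evidence, and other isolates or media may behave differently, so check before changing the class protocol.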